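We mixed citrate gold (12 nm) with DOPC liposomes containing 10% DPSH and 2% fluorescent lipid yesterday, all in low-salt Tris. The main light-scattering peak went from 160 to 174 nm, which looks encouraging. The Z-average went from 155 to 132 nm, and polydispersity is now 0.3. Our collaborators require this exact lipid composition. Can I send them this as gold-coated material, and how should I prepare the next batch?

Readings like these arise when small free particles and large vesicles scatter light side by side. The average falls, the distribution broadens, and the fitted vesicle peak can drift upward without binding. Hold this batch back. The phosphate group of DPSH leaves your membranes anionic, so they repel citrate gold before sulfur can reach it.

Because your composition is fixed, use acid to turn the vesicles positive during attachment.

1. Bring the liposomes to 9 mg/mL and add 1 M HCl gradually until their zeta potential rises above zero. You may need to approach pH 2. Acidify only the liposomes, since gold alone clumps within minutes in acid.
2. For every 220 µL of stirring colloid (about 1 mM gold atoms), add 100 µL of liposomes, delivering 50 µL every three minutes.
3. Stir for two hours, dialyze against cold Tris overnight, and confirm that the pH has recovered. The gold should stay attached.

Ship when the Z-average exceeds that of bare vesicles by roughly two gold diameters, with one peak and polydispersity no higher than about 0.2. Final zeta potential will not reveal binding here. These targets rest on few formulations, so try a small portion first.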